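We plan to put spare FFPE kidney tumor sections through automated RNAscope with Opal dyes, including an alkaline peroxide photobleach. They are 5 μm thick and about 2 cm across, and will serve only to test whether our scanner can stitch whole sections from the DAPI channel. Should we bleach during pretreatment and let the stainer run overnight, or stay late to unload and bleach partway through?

Best answer: Putting a harsh step first can be a costly way to protect reagents, since bound material often tolerates more than expected while the target may suffer. In RNAscope, assembled amplification trees survive bleaching well enough to give spots, but bleaching before hybridization impairs staining, probably by damaging RNA. Anyone counting transcripts should therefore bleach between AMP3 and the first HRP reagent.

For that loss to mislead you, though, your answer must depend on the spots. Yours depends on matching DAPI-stained nuclei where neighbouring image tiles overlap. You may well lose RNA signal, but the stitching software will never consult those channels, so interrupting the run buys you nothing.

Take your first option. Bleach during pretreatment, rinse and run overnight, then counterstain, mount and inspect the seams in the scan.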